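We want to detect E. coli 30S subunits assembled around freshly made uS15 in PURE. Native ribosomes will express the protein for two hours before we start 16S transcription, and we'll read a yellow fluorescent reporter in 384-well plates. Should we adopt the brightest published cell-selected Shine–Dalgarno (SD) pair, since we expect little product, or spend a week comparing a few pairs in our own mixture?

The machinery that makes your parts stays in the well while you assay the product. In any such arrangement, sensitivity depends on how far the product's signal exceeds the maker's, and a brighter probe may raise both. Your native ribosomes are more active than subunits built from unmodified parts, so modest reading of the reporter could pass for uS15-dependent assembly, or conceal it.

Spend the week. Experience with published SDs is mixed, for reasons nobody has tested: native leak may be undetectable or near 10% of normal expression. A cell-selected pair can also be three times brighter than the wild-type pair without being the best discriminator.

Test each candidate and a normal reporter on native and engineered subunits separately, with a blank lacking 16S. You want native output from the candidate to be a tiny fraction of both the normal reporter's native output and the candidate's matched output. If a published pair passes, use it.

Otherwise, try the complement of the standard strong SD with the complement of the native anti-SD. This can improve discrimination and reduce leak to background, about 2%, although that figure rests on one reporter in one system. These subunits read various SDs, which does no harm when all you need is for native ribosomes to ignore the reporter. Add purified bS1 and put this pair through the same test.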